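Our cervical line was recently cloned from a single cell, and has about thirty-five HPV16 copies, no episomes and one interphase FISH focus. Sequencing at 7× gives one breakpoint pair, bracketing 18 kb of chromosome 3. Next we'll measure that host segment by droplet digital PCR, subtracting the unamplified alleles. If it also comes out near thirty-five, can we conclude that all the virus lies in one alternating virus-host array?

A mixture of unrelated clones would be the obvious objection, and your recent single-cell cloning answers it.

What remains is that you would be inferring physical connection from similar amounts. Two totals can agree within their errors while a portion of one lies somewhere else. That portion is especially easy to overlook if its units connect only to one another, leaving almost no distinctive edges.

In your line, every alternating repeat supplies more virus-host junction reads. A head-to-tail array of virus alone supplies just two host junctions, which probably explains why shallow sequencing can miss it. FISH needn't rescue you, since nearby arrays can blur together and faint ones disappear. You would make the chromosome 3 array too rich in virus, and later attribute all viral activity to it. A close match makes a severalfold error less likely, but a smaller second array remains entirely possible.

You could write that the data support an alternating array without excluding additional virus-only arrays. Matching numbers, one breakpoint pair and one focus justify no more. To go further, probe a Southern blot for virus after cutting once within its genome. As you have no episomes, a 7.9 kb band would point to integrated head-to-tail copies. The fraction of signal in the predicted junction bands, times thirty-five, estimates the alternating copies. Then do fiber-FISH on the same passage, with virus in one color, the chromosome 3 segment in another, and a DNA counterstain. Classify roughly a hundred virus-positive fibers, taking care to include those with no host signal, and compare the highest counts on alternating fibers with your blot and PCR estimates.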